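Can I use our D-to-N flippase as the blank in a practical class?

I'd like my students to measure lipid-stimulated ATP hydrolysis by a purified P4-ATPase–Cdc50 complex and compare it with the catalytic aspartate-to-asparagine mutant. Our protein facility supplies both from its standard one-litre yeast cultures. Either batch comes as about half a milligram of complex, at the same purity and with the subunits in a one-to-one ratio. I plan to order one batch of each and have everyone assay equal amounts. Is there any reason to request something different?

Best answer: No, your order is fine. The thing to look for with this sort of mutant is a shortage of protein. Drs2p–Cdc50p is the familiar example: when it is overexpressed in yeast, changing the phosphorylated aspartate to asparagine drastically reduces the recovery of both partners. Someone running ATPase assays on that complex should request E342Q, which is defective in dephosphorylation and purifies at full yield.

Your facility's figures settle the matter for your enzyme. One litre gives the same mass of equally pure complex for either construct, and the Cdc50 partner is fully represented. An aspartate mutant with those properties is a sound inactive control, so there is no call for a new construct or extra culture.

Dilute the two stocks to the same working concentration in the same buffer. Have each group run both proteins with and without the stimulating lipid, using identical incubation times, and compare how much the lipid raises each rate. Go ahead and order one standard batch of each.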